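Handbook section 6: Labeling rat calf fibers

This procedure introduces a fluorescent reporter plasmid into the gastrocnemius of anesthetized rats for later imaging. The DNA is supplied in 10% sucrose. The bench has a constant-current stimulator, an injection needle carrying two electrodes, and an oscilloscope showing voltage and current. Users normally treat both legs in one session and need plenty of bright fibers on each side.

Pulse each leg the moment its injection ends, before touching the other leg. Sucrose raises the field only while local conductance stays low, and living muscle restores conductance within minutes, probably through ion entry and fluid dispersal.

1. Determine G = I/V before injection, using the working electrodes and settings, because any gain is judged against this baseline.
2. Arm the stimulator and allow roughly double the baseline voltage, since the same current must cross a poorer conductor.
3. Inject, center the electrodes in the bolus and fire. Do not count on a large volume to buy time. In mice, expect a minute's pause to cost around half the expression.
4. Log the interval and match it between legs, so that timing does not create a difference between sides.
5. Calculate G during the pulse. The relative field is roughly G_baseline/G_pulse. If this is 1 or less, assume no gain and inspect timing, placement and leakage.
6. When first setting up, measure conductance and fluorescence with waits of zero, one and five minutes in separate muscles. The mouse evidence is sparse, and rats may recover at another rate.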